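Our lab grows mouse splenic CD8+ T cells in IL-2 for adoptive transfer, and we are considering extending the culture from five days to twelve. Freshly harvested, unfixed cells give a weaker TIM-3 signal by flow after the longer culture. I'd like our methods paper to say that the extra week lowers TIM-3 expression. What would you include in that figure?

Show surface and total TIM-3 side by side for each mouse. Human CD8+ effectors in IL-2 can lose surface TIM-3 while accumulating more overall, because much of it sits inside late cells. Your unfixed stain would miss such a pool. The human evidence is narrow and may not carry over to mice, so test it directly.

At both ages, stain two aliquots with a fixable viability dye, anti-CD8 and saturating anti-mouse TIM-3. Wash, fix in 2% paraformaldehyde for about 15 minutes, wash again, permeabilize and block with serum. Restain one aliquot with the same TIM-3 conjugate for 30 minutes, leaving its partner in buffer, then wash twice. Check that the epitope survives, and titrate against TIM-3-negative mouse cells.

Subtract identically processed fluorescence-minus-one backgrounds, and plot the day 12 median divided by the day 5 median for each readout. Verify the total with a whole-cell immunoblot. Claim lower overall expression only if the total drops too. Otherwise, describe a loss from the surface.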